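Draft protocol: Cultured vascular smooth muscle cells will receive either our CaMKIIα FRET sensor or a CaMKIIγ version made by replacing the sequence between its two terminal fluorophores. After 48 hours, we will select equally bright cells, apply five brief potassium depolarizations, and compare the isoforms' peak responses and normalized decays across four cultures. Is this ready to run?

Comments: The draft assumes that a new protein will accommodate attachments chosen for its relative. Extra mass near a binding surface can impair one function while leaving routine checks normal. A large cassette on the A2A receptor's cytoplasmic tail, for example, leaves antagonist binding intact but greatly reduces agonist potency, probably by impeding G protein coupling.

The corresponding risk is that fluorophores keep γ subunits apart. CaMKII stays active through phosphorylation within its holoenzyme, so γ could appear to build up less and switch off earlier than it really does, even after normalization.

For γ this is only a suspicion, but a layout that preserves α assembly appears to disturb β. Verify each sensor's oligomeric state before claiming an isoform difference:

1. Express each sensor and its singly tagged counterpart separately in HEK293 cells for two days.
2. Sonicate in buffered saline, ultracentrifuge, and run on Superose 6 with fluorescence detection.
3. Compare peak areas. Assembled sensor should elute near its reference. Check later peaks for cleavage on a denaturing gel.
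4. Test mutants. Disabling calmodulin binding should abolish the response, and removing the autophosphorylation site should hasten decay.
5. If assembly is abnormal, vary linkers or tag positions, or add untagged subunits, and repeat both sizing and imaging.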